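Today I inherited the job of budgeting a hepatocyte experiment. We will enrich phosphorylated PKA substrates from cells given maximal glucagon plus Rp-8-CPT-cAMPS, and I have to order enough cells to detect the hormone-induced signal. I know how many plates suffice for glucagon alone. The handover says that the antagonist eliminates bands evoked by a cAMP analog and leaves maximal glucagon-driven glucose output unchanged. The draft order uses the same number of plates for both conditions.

The order depends on how much phosphorylation survives, and glucose output cannot give me that number. Output could remain maximal on a small share of the cell's PKA activity, while my enrichment collects substrates from many pools. An antagonist that eliminates the analog's bands will probably remove part of glucagon's signal too. I should budget for a loss.

First I need a pilot blot with basal, glucagon and analog lanes, each with and without antagonist. I will match the analog dose to glucagon by uninhibited band intensity. After correcting for loading, I will calculate the surviving fraction, r = (glucagon increase over basal with antagonist)/(glucagon increase over basal without it). Inhibition is 1 − r.

Recovering the same amount of induced material takes roughly 1/r times as many plates, so if half survives, I need double. Basal material will scale up too, and individual substrates may differ. My expectation comes from limited smooth muscle evidence, so the hepatocyte pilot will set the final order.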